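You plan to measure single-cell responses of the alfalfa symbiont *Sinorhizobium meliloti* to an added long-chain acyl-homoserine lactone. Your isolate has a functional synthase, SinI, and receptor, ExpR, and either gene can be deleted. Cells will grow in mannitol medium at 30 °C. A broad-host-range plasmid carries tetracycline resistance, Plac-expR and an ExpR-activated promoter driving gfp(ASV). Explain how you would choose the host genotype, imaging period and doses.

**Model answer.** Two elements of this plasmid, the lac promoter and the degradation tag, owe their reputations to *E. coli*. Both need the host to act on them, by transcription or proteolysis, so neither has a fixed performance across species.

In *Pseudomonas aeruginosa*, a comparable Plac-lasR cassette can fail to give detectable receptor activity, probably through low expression, and GFP(ASV) can have a half-life of about six hours. Were that true here, deleting expR would make responsive bacteria seem deaf, and early imaging would miss cells responding to low doses. The evidence is mixed even in *Pseudomonas*, so for *S. meliloti* these are possibilities to test.

I would delete sinI to remove endogenous signal and retain chromosomal expR. Before using any double mutant, I would compare it with the single mutant, both carrying the plasmid, in solvent and 1 µM signal for at least six hours. If only the single mutant responded, an expR deletion would require a promoter validated in this host, followed by a repeat test.

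For timing, I would transfer induced cells to buffer lacking nutrients and signal, and fit the decay constant k. At growth rate µ, fluorescence should approach steady state with a half-time of ln(2)/(k + µ). I would image initially uninduced cells over several such half-times, at both low and high doses.

For concentration, I would not presume saturation at 1 µM. I would pilot a logarithmic series from 1 nM to at least 10 µM, confirm a plateau, and concentrate further measurements around the observed midpoint.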